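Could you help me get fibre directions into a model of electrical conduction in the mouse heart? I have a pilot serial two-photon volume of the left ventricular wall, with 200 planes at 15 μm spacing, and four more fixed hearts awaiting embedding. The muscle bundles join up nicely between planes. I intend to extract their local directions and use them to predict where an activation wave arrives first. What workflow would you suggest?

Secure the geometry first, because the simulated wave will follow any false fibre tilt. Well-matched planes can still creep, chiefly in one direction, by up to a few hundred microns overall. Since heart fibres really are oblique, aligning on muscle cannot isolate this shear.

1. Surround the remaining hearts with fluorescent agarose spheres about 90 μm wide, enough for a few hundred per plane. Each provides one fixed lateral centre across several cuts.
2. Fit the centres and link nearest neighbours across successive planes.
3. Solve for all plane offsets in one least-squares fit, so that offset differences match bead displacements. Weight each pair by the inverse of its summed centre variances, anchor one plane at zero, and treat x and y separately.
4. Subtract the offsets and verify that reserved test beads do not slant.
5. Only then extract fibre directions and simulate.

Evidence for the drift's size is limited to one instrument, so inspect your offsets against depth and blade direction. Unless the pilot contains an independent reference, keep it for testing code.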